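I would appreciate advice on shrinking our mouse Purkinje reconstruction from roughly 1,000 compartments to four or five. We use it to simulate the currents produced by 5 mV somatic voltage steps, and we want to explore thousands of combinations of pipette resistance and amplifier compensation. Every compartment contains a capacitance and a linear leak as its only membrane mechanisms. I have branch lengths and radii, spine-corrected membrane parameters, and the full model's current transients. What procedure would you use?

The conventional route is to combine branches while conserving axial resistance and then correct the membrane area, and its known weakness is that it shortens the tree. That can remove a firing mode when a model depends on separate somatic and dendritic spike generators. An excitable Purkinje model, for instance, can lose tonic firing and need a long, thin, active compartment to restore the separation.

Your membrane contains only capacitance and linear leak. It has no spike generators and no firing modes to lose, so go ahead with the conventional route.

1. Preserve the soma and your electrode model as they are.
2. Sort the dendritic branches into proximal, middle and distal groups, keeping smooth and spiny branches apart where practical.
3. Replace each group with a cylinder of radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, where rᵢ and lᵢ are the radii and lengths of its branches. Join the three in order and attach the proximal one directly to the soma. Retain the original axial resistivity.
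4. Divide each group's original membrane area by its cylinder's area, and multiply that cylinder's specific capacitance and leak density by the result. Your parameters already account for spines, so do not count their area again.
5. Apply the same 5 mV step to both models through the same pipette resistance. Compare steady current, the charge under the transient, and the fast and slow parts of its decay.
6. Repeat that comparison at the extremes of your planned pipette and compensation settings. A few compartments only approximate a distributed cable, so if the decay is off by more than you can accept, refine the passive fit or divide the tree into more groups.

When the transients agree over the time window you intend to analyze, run your sweep.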